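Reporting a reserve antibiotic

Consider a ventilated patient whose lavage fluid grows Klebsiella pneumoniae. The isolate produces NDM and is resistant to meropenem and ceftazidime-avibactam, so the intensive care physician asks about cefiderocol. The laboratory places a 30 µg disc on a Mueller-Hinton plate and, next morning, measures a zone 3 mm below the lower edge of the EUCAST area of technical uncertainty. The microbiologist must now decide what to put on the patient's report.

The correct entry is "pending". A zone outside the uncertain range would ordinarily settle the matter, but among metallo-β-lactamase-producing Enterobacterales, many isolates with such small cefiderocol zones, sometimes most, are susceptible in broth. Reporting resistance could remove one of the patient's few options.

Cefiderocol enters bacteria through iron transport systems, so its apparent activity varies with the medium. The deciding test is therefore microdilution in cation-adjusted Mueller-Hinton broth depleted of iron. Wells receive 5 × 10⁵ CFU/mL and are held at 35 ± 1°C in air for 18 ± 2 hours. The first well in which growth shrinks to a button below 1 mm, or to faint haze, gives the minimum inhibitory concentration. Subject to current breakpoints, values up to 2 mg/L are susceptible and higher values are resistant.

Only a susceptible zone clear of the uncertain range may be reported directly. Conversely, a small zone must never be presumed false, since true resistance occurs. The supporting evidence is narrow and lacks patient outcomes, so laboratories should compare both tests on their own isolates.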